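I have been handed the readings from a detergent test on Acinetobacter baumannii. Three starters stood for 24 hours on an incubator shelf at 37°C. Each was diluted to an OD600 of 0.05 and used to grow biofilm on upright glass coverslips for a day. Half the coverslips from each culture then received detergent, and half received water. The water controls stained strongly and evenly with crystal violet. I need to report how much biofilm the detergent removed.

Most people would first compare each treated reading with its control. Is there any reason not to? Trouble arises when starters are shaken, because they give much less biofilm than static ones even at matched OD, leaving little to remove. These starters all stood on a shelf, and each supplied both groups, so the usual calculation is right. I will subtract the blank, calculate percent removal as 100 × (1 − treated/control) for each culture, and report the mean and spread as loss of stained biomass.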